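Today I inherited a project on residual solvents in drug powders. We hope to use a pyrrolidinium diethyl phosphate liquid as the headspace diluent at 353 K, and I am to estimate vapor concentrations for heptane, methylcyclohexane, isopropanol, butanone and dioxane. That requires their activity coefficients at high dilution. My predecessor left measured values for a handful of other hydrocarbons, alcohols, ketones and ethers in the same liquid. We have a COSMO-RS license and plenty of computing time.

Errors in these predictions depend on solute family, and a costlier level moves them without necessarily reducing them. I therefore should not simply run everything at BP-TZVPD-FINE. Vapor concentration scales with γ∞, so FINE could promise about ten times the heptane signal we would really get.

My starting choice for both hydrocarbons is the cheapest level, BP-SVP-AM1. I expect it to be low, but less so than BP-TZVP. FINE should be best for my alcohol, ketone and ether.

Since this does not hold in everyone's hands, I will check it against the inherited measurements. I need all three levels, each with its own solute and ion files, and I must halve separate-ion results unless they are already converted. For each family I will calculate the mean and root mean square of ln(predicted/measured), then keep the level with the smallest root mean square. Percentages would reward guessing low.

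I will allow roughly twofold error in the expected signals, and measure directly any solvent whose detection depends on that margin.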